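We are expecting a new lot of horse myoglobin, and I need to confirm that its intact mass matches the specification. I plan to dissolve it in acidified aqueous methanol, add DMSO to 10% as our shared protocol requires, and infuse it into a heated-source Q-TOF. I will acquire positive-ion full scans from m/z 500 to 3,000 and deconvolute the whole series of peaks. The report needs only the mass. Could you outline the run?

Your plan will work as written. DMSO matters when a method relies on selected charge states or narrow windows. Above about 3%, it lowers the average charge of acid-unfolded myoglobin in a heated source, by around one to three near 15%. The outcome differs between labs, so people using such windows should check with and without DMSO. You are collecting the entire envelope and reporting only mass. Every charge state gives the same mass, so it makes no difference which is tallest.

1. Calibrate the instrument across your scan range with its usual calibrant. This matters much more to your answer than the position of the envelope.

2. Run a solvent blank to make sure that no protein remains from the previous user.

3. Prepare the myoglobin at your normal infusion concentration, using clean solvents and keeping salts low so that adducts do not crowd the peaks. Add the DMSO according to the protocol.

4. Infuse until the spray is stable, then acquire from m/z 500 to 3,000. Average enough scans to give smooth, well-defined peaks.

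5. Deconvolute the full protein series, with an output range wide enough to reveal unexpected species as well as the intended one.

6. Verify the assignment by hand on two or three strong peaks, using M = z × (m/z − 1.007). The values should agree within your instrument's normal accuracy.

7. Compare the result with the average mass of the haem-free chain, about 16,951.5 Da. Acid releases the haem, so a separate peak near m/z 616 is normal. If the specification includes haem, allow for that before comparing.

8. Flush the tubing well when you finish, because DMSO lingers there.

There is no need for an extra DMSO-free run or any retuning. Pass the lot on this test if the deconvoluted mass falls within your specified tolerance.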